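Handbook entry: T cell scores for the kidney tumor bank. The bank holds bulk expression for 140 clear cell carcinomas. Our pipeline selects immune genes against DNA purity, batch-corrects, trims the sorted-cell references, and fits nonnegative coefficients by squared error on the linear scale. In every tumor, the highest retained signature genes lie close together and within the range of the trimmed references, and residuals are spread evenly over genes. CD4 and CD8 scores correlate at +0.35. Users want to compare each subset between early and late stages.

Squared error gives a tenfold larger residual a hundred times the weight. When a few signature genes are extreme in tumors, they can therefore shift signal between similar references and drive CD4 and CD8 estimates to a correlation of -0.3 or below. This bank has no such extreme genes, and its correlation is positive, so the ordinary fit stands.

1. Keep the current gene list and coefficients. No gene dominates the fit, and further removal would only discard information.
2. Record the correlation and the expression ranges, so that readers can see why a single fit was enough.
3. Compare CD8 scores between stages, for example with a rank-sum test, and do the same separately for CD4. Each score is a relative abundance that is comparable across tumors of this cancer type.
4. Do not report their quotient as a cell ratio, because coefficients for different cell types are not on a common scale.
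5. Compare with subset staining where sections exist. Methylation-based leukocyte fractions can confirm only total infiltration.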